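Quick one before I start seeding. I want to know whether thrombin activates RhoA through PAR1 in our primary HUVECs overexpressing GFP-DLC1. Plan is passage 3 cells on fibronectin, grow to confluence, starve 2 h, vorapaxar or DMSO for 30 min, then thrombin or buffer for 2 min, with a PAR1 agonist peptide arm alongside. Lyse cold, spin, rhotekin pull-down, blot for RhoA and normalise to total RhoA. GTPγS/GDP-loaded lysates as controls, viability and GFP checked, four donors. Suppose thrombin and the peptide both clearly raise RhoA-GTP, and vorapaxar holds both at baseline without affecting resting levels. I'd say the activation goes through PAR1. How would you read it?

Let's follow RhoA from the moment thrombin arrives. PAR1 is cleaved within seconds, exchange factors load RhoA with GTP, and DLC1 speeds its return to the GDP form. Extra DLC1 could therefore flatten the response or end it before we sample at two minutes. That would matter if we saw nothing, but both agonists clearly raise RhoA-GTP, so we have caught the active state.

Next comes lysis and the spin, when DLC1 could keep promoting hydrolysis until rhotekin binds and protects RhoA. The GTPγS control would not reveal this, because that nucleotide resists hydrolysis. However, cold slows the reaction, every arm carries the same construct, and the loss would tend to shrink the difference. It is hard to see how it could create a rise that depends on agonist and disappears with antagonist.

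We might also worry that cells overexpressing DLC1, then starved and exposed to drug, have simply become unable to respond. The DMSO cells go through the same waits and respond well. Viability is checked and vorapaxar leaves resting RhoA-GTP unchanged, which argues against toxicity or general suppression. Vorapaxar binds slowly, but full blockade shows that thirty minutes was enough.

Could thrombin be using another receptor? PAR4 or transactivation of PAR2 might contribute, but an independent route should leave some signal under vorapaxar, and none remains. The peptide shows that stimulating the receptor without proteolysis is sufficient, and its blockade argues against the drug merely inhibiting thrombin's enzyme activity. Any cells lacking GFP will contribute to the lysate, but expression is checked, and we are making no claim about what DLC1 itself does.

I would go ahead as planned and read it as you do. With that result, I would be quite confident that thrombin activates RhoA through PAR1 at two minutes in these cultures, with little risk that handling explains the pattern.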